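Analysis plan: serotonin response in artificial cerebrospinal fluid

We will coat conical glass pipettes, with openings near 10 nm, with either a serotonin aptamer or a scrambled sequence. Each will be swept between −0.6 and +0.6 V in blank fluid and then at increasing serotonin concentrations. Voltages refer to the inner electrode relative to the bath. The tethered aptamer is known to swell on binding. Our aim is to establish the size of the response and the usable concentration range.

These currents arise from ions moving through a tip largely filled with charged DNA. Swelling dilutes that charge and weakens rectification, raising the smaller current and lowering the larger. It probably also lets ions move more freely, raising both. The changes reinforce each other on the low-current branch and largely offset on the high-current branch, so analysing the stronger current could miss binding.

The primary outcome will therefore be |I(c)|/|I(0)| − 1 at +0.5 V, where c is concentration. We predict an increase.

Before calculating it, we will confirm coating and polarity from r = log10(|I(+0.5 V)|/|I(−0.5 V)|), expecting about −0.5 in blank fluid. The usable range will extend from where the response exceeds blank variation to where it levels off, which may be far below the solution dissociation constant.

We will attribute the response to binding if r becomes less negative and scrambled controls stay unchanged. No pipette will be excluded merely for being flat at negative bias. Because support for this pattern is limited, we will retain every sweep and report both polarities.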